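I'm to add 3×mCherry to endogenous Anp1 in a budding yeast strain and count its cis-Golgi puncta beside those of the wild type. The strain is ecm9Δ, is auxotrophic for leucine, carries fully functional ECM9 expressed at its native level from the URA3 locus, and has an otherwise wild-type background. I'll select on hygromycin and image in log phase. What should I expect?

A fusion on top of a deletion makes me pause, since changing a protein's end can change what it does. In yeast rescue screens, a foreign tail can even confer rescue that the normal protein cannot provide.

For Anp1, trouble requires an already weakened pathway. Without Ecm9, the tagged strain can be unobtainable, probably because two mild defects combine, and the Golgi loses some of its Anp1. There I would need an independent marker such as Yol107w.

But these cells have Ecm9. The gene has merely changed address, so the trafficking defect is absent. I'll tag Anp1 as usual, confirm integration by PCR and image both strains with identical settings. I expect ordinary transformant numbers and puncta counts like the wild type's.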